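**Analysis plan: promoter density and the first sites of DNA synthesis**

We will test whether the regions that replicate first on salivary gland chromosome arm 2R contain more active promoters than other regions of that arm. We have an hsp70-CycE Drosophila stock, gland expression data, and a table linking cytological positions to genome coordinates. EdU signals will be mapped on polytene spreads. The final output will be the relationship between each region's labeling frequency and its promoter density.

**Induction.** The comparison requires nuclei that have only just entered S phase, since more advanced nuclei would add later regions to the map. We will therefore apply 35 °C for 30 minutes. A conventional 37 °C shock eventually labels everything but yields mixed stages, probably through variable recovery from transcriptional shutdown. Larvae will be on the verge of pupation, when natural replication is scarce.

**Sampling.** Dissection is planned after 70–90 minutes at room temperature, followed by 7–10 minutes in 4 µM EdU in PBS and immediate fixation. Because no exact optimum is established, we will first sample minutes 60 through 100 in ten-minute steps, with stage-matched unshocked controls. We will adopt the earliest point giving early patterns in nearly every nucleus.

**Inclusion.** Eligible nuclei will show a few dozen bright decondensed sites, weak general labeling, and unlabeled compact bands.

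**Analysis.** For each region, we will calculate the fraction of eligible nuclei brightly labeled there, average across larvae, and correlate this with promoter density. Key regions will be verified in natural early S phases.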